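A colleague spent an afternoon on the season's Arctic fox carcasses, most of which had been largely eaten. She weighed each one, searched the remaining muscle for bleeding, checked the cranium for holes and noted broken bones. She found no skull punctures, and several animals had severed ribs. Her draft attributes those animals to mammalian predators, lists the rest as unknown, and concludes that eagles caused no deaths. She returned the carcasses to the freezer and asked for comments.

The conclusion about eagles does not follow, and the chief omission is that she never opened the mouths. Birds can consume the fatal wounds in a few hours, while feathers seized by a struggling fox may stay behind its teeth.

She should record each jaw's position and search the whole mouth and throat before doing any skinning. Feathers behind closed jaws are less likely to have entered after death. Any she finds need photographing in place, removal with clean forceps, separate dry storage and identification by a specialist or DNA.

Her bone evidence also needs rereading. An eagle can kill an Arctic fox without piercing its skull and can sever ribs during the meal. Even tooth marks on ribs would establish only that a mammal fed. After swabbing wound edges, she should inspect the inner face of the skin over the nape and shoulders.

Talon holes surrounded by hemorrhage justify an eagle verdict. Eagle feathers in the mouth justify a probable one, provided nothing suggests another killer. Carcasses with only feeding damage stay undetermined. Since the reliability of these signs is unmeasured, she should consult the field records and give counts both including and excluding probable cases.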